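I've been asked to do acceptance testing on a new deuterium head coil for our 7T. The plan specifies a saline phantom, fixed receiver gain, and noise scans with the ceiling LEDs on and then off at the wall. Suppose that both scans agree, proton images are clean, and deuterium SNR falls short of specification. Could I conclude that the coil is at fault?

The argument leans on a control condition that nobody has shown to be inactive. If some activity persists there, it appears on both sides of the comparison and seems to have no effect. I remember the mice whose drug-inducible gene switch looks tight in the oviduct but fires untreated in the thymus. Inspecting only the expected organ gives false reassurance.

Dark lamps and clean proton images could be my oviduct. Neither tells me what is happening at 46 MHz, where lighting can interfere even when off, probably through energised drivers. I could understate the SNR and send back a good coil.

So no, I couldn't yet. I need a reference with the lighting circuit isolated at its breaker, which facilities may have to find in the technical room and clear me to use. I'll cycle through all three states more than once, without transmitting. If noise falls with the breaker off, I'll redo the acceptance measurement that way. If it doesn't, the lighting is cleared, and I'll check the door seal and other powered equipment before blaming the coil.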